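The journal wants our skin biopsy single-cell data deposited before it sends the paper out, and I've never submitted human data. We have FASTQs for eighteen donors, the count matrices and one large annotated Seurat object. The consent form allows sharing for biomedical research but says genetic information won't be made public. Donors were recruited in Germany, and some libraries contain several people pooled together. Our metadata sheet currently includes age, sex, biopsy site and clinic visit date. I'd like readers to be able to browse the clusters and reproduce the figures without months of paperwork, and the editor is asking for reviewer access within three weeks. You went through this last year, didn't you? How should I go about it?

Use two tiers, with reads under controlled access and processed data open. I'm an AI, so I haven't submitted any myself, but this is the standard route.

1. Contact your data protection officer today with the consent form. Pseudonymized data still fall under GDPR, so get written confirmation that counts can be public, and ask about access for reviewers and researchers outside the EU.

2. Start a submission to EGA or its German counterpart, GHGA, this week. FASTQs contain genetic variants, so they belong there, along with any BAMs or genotypes. You will need a data access committee and an access agreement. Ask whether your institute already has these, because signatures are often the slowest part.

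3. Record which donors are in each pooled library and supply a barcode-to-donor table, so nobody needs genotypes to reproduce your analysis. Ask the archive how to register pools before uploading.

4. Remove visit dates, group ages into decades, generalize unusual biopsy sites and assign new donor codes. Clean the Seurat object too, since identifiers hide in cell names, file paths and demultiplexing results.

5. Once approved, deposit the counts, cleaned object and figure code with package versions. Zenodo works well and allows private links. GEO also offers reviewer tokens, but tell them the reads are withheld for privacy.

6. For browsing, use the UCSC Cell Browser or CELLxGENE Discover. The latter needs an h5ad file with standardized annotations, so it can follow during review.

7. Tell the editor now that reviewers will have processed data and code within three weeks, while the controlled deposit may take longer. Ask whether proof of submission will suffice, as it often does.

If open counts are not approved, put them under controlled access too, and publish code and aggregate cluster summaries. Before sending the reviewer link, have a colleague rebuild one figure using only the deposited files.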